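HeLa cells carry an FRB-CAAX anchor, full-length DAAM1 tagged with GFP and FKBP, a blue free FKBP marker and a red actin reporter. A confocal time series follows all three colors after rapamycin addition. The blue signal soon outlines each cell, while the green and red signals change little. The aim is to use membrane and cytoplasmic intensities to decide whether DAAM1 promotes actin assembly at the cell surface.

Any actin response depends on both the amount of formin delivered and its activity. In a simple model with excess anchor, delivery rate = k × f × C, where C is unrecruited formin, f is the fraction free to reach the anchor, and k is a capture constant.

The blue outline shows that capture works. Poor green recruitment therefore suggests a small f, plausibly because actin retains DAAM1. With little delivered, even an active formin would leave the red signal flat.

Compensating with time takes about a day and harms cells, so raise f by removing filaments. Apply 500 nM latrunculin A with 1 µM rapamycin, imaging every minute until actin nodes form and DAAM1 lines the membrane, usually 15–20 minutes.

Latrunculin also blocks the assembly being tested, so it must then go. Give three warm washes containing 1 µM rapamycin within three minutes, and record straight away because regrowth starts within minutes.

Calculate R = mean intensity in the outer 1 µm / mean cytoplasmic intensity for DAAM1 and actin, checking numerator and denominator separately. Comparison with a rapamycin-free pulse and washout shows how recruitment changes recovery, though not how undisturbed cells would behave.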